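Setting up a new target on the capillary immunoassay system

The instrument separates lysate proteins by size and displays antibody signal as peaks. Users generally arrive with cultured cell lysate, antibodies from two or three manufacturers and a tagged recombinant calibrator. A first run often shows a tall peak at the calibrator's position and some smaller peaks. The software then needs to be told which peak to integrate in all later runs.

1. Record every plausible peak. Height depends on abundance, so the target may be a minor peak of lower apparent mass.

2. Compare immunogens and include an antibody to an unrelated region. Products covering the same stretch can share a cross-reaction, which makes agreement among manufacturers weak evidence.

3. Run lysates from tagged, untagged and empty-vector transfections, detecting with the target antibody. Take the position from the untagged product, because a tag can add more apparent size than its mass explains and align the calibrator with an off-target. Measure this on the instrument, as no fixed correction applies.

4. Run verified knockout or knockdown lysate and parental lysate at equal concentrations with each antibody, scoring every peak separately. This step matters most, because a peak that withstands effective depletion is probably nonspecific.

5. Integrate the peak that declines with all antibodies, including the unrelated one, and fits the untagged position. Small peaks must meet the same standard. If none qualifies, leave them unnamed.

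Skip the extra work if a verified knockout already identifies the peak with your antibody and sample type.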